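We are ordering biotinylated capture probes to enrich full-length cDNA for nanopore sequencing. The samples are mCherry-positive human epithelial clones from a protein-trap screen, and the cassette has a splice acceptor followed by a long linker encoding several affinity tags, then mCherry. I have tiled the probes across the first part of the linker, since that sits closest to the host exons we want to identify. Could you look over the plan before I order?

Move the probes into the mCherry coding sequence. Capture recovers molecules that contain the bait's target, and red fluorescence does not guarantee that your linker is in the message. Splicing to a cryptic acceptor near mCherry could remove the tags and still yield a fluorescent fusion. Those cDNAs would wash away, leaving any conventionally spliced minority to represent the clone.

Tile the reporter, omitting regions shared with other fluorescent markers in the cells, and barcode each clone separately. Locate mCherry in the reads in either orientation, allowing for sequencing errors, and build a consensus for each isoform. Trace it toward the 5' end until agreement with the cassette stops. Clip at that observed boundary and align the upstream part to the human genome.

Accept boundaries that follow a cassette AG and meet a host splice donor, then verify a downstream, correctly oriented insertion by flanking PCR. Check the reading frame too.

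This precaution is extrapolated from sparse evidence with an IRES cassette. Comparing junctions across your clones will reveal whether your linker is retained.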